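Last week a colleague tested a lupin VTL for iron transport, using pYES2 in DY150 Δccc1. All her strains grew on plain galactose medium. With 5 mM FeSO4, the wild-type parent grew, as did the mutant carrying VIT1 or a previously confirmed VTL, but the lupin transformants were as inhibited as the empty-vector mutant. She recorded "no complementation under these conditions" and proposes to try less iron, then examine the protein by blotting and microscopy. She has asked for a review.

A hasty write-up would say that the lupin protein cannot transport iron, which is more than a yeast plate can show. Her wording avoids that mistake.

A negative of this kind calls for a change of strain when it comes from BY4741, where VTLs capable of rescuing in DY150 can appear inactive. She already worked in DY150, so that concern does not apply and no change of host is needed. Her controls also show that the iron was selective and that rescue by a VTL was detectable.

She should go ahead as proposed. She can repeat the dilution series at several lower iron concentrations, keeping the same controls and looking for an advantage over the empty-vector mutant wherever that mutant is still inhibited. A blot of galactose-induced cells will show whether the protein accumulates, and microscopy of a tagged version will show where it ends up. If there is still no rescue, she can report that it did not complement DY150 Δccc1 over the range tested, while leaving its role in lupin open.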